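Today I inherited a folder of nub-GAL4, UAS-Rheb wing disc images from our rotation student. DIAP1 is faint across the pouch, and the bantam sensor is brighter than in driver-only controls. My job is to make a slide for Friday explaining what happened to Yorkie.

I cannot tell from these images. Excess TOR can lower both survival factors without detectably weakening Yorkie, so their agreement settles nothing. Localization would not suffice either: with TOR inhibited, Yorkie turns more nuclear and less phosphorylated while doing less.

I need fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, validated by Yorkie knockdown, followed by enhancer occupancy if results conflict. Friday's slide will show reduced DIAP1 and bantam activity, with a Yorkie-independent cause provisionally favored until those reporters are in.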